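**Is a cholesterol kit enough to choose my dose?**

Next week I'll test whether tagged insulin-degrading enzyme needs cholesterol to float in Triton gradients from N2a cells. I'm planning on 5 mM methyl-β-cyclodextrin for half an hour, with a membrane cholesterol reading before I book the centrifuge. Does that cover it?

No. In N2a cells, that enzyme can shift with bulk cholesterol unchanged while phosphatidylcholine and sphingolipid shares drop. Cholesterol add-back reverses this, but doesn't settle whether those lipids or a hidden cholesterol loss caused it. Labs report differing results, so check yours. Compare vehicle, treated, add-back and equal-time recovery dishes, running gradients on each. Supplement the kit with thin-layer chromatography for the other two lipids, all per milligram of protein. Book the centrifuge regardless, and if the enzyme moves without a cholesterol-only drop, call it cyclodextrin-sensitive.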